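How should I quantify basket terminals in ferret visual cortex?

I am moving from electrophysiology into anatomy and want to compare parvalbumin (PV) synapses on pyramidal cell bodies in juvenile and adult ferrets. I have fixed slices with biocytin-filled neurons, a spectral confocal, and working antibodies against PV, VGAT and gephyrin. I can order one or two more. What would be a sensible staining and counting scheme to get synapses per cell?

Best answer: Order an antibody to the GABA-A receptor α1 subunit, and let that confirm your synapses.

With your present panel you would probably demand gephyrin opposite each bouton. In mouse neocortex, that loses roughly 20–35% of real inhibitory synapses on the soma. With a gephyrin intrabody and a confocal, around 60% of touching PV boutons can look negative, bystanders included. The positive ones are nearly double the volume, so you would mostly sample big terminals. If gephyrin content rises with age, you could mistake that for new synapses. Simply counting everything that touches would include boutons serving the cell next door.

Here is what I would do.

First, image biocytin, PV, VGAT and α1 together, with gephyrin as a fifth channel or in companion sections.

Second, reconstruct each soma and pick out all touching PV/VGAT boutons without looking at gephyrin. Repeat with different minimum sizes, because a strict cutoff brings the same bias back.

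Third, keep the boutons that have α1 sandwiched between them and your cell. This rule needs validating on a confocal, so displace the α1 channel to estimate chance matches and set your distance limit accordingly. Confirm that α1 labels well at both ages, since its expression changes during development.

Fourth, step through all planes of every contact and note whether gephyrin is detectable. Good dendritic gephyrin at the same depth makes a staining problem less likely. Resist tuning until everything overlaps.

Finally, give three values per cell and ferret: appositions, confirmed synapses and the gephyrin-positive fraction.

The mouse evidence is thin and labs do not all agree, so do not borrow those percentages as a correction. Calibrate each age by taking some negative contacts to serial electron microscopy or array tomography. Also avoid calling negative synapses silent, as they may just hold little gephyrin.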